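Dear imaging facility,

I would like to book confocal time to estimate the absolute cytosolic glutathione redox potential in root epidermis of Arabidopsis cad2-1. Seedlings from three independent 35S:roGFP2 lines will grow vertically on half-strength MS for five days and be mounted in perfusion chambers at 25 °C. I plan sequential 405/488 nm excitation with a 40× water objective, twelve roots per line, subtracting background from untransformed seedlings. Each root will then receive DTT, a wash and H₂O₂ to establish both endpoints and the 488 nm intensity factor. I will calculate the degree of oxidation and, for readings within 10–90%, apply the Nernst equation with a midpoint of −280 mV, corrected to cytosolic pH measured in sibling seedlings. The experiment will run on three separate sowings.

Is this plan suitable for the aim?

To turn a fluorescence ratio into millivolts, we need the probe to equilibrate with glutathione and to sit within its responsive range. Unfused roGFP2 depends on the cell's own glutaredoxins for that equilibration, so we should ask whether cad2-1 still supplies them. The mutation affects glutathione synthesis, leaving a reduced but substantial pool and the glutaredoxin machinery in place. Equilibration might be slower, but we are measuring a resting state, so a fused glutaredoxin is unnecessary.

Next, could the probe be too reduced to read? In wild-type cytosol it lies near its lower limit, where small ratio errors become large voltage errors. However, the potential depends on the square of the reduced glutathione concentration. As a rough estimate, a three- to fourfold drop shifts it positive by 30 to 35 mV if oxidized glutathione stays constant. That moves us towards the probe's midpoint, which helps. The 10–90% window guards against unreliable conversions, although many excluded readings would mean the average describes only the measurable roots.

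Then we have the optics and calibration. Root epidermis is superficial and essentially free of chlorophyll, and untransformed seedlings account for autofluorescence at 405 nm. The large vacuole contributes little probe signal, while the nucleus exchanges freely with the cytosol. Peroxide scavenging could prevent full oxidation, but perfusion continually renews the oxidant at these exposed cells, and the wash removes competing DTT. Measuring both endpoints and the 488 nm factor in each root gives us the calibration we need. Finally, the midpoint shifts by roughly 60 mV per pH unit, and the plan corrects for this using pH measured in siblings.

None of these risks looks likely to undermine the measurement, and I am fairly confident that the plan suits the aim. We should go ahead as planned, with the result understood as an estimate of the epidermal cytosolic glutathione potential whose absolute accuracy rests mainly on the pH measurement and the adopted midpoint.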